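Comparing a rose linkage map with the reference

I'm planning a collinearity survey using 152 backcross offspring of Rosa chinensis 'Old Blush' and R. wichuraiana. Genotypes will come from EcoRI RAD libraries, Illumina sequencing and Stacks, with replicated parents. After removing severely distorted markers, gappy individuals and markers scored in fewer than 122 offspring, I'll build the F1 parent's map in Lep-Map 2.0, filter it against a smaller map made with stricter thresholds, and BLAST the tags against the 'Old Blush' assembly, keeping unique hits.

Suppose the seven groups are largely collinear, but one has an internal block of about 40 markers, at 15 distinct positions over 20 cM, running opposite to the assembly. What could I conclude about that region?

You could conclude that the map and assembly really disagree in orientation there. The leading explanation is a misoriented segment in the assembly, although an inversion carried by only one 'Old Blush' haplotype is also possible.

Could the software have reversed the block by chance? Ordering errors mainly shuffle tightly linked markers separated by one or two crossovers. In 152 offspring, 20 cM represents roughly 30 crossovers, here spread across 15 positions and anchored by markers on both sides. The wrong orientation would require many extra double crossovers and fit much worse. With your filtering and stricter comparison map, random error is not a credible explanation.

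The recombination also tells you about the chromosomes. If the F1 were heterozygous for an inversion, few recombinants would be recovered within it, and the markers would collapse to nearly one position. A well-resolved block means that its R. wichuraiana and 'Old Blush' chromosomes share the mapped order, so this is not evidence of a fixed difference between the species. Either the assembly is reversed, or it represents an 'Old Blush' haplotype arranged differently from the one the F1 inherited.

To separate these, locate the block's ends in the assembly. Boundaries at contig joins or gaps would favour misorientation, whereas long reads from the reference material running continuously across both junctions would support a true structural variant.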